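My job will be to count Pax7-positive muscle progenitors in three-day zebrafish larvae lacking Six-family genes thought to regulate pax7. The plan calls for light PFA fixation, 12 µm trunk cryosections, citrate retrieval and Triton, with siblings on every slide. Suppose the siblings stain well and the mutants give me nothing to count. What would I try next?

Cutting more larvae is tempting, but the deleted genes may control my only means of identifying the cells. A mutation that erodes a cell's identifying protein can remove it from the tally without removing it from the animal. Some brain microglia lacking the actin regulator Arp2/3 lose much of their usual marker, CD11b, for unknown reasons, and routine selection risks discarding them. If my progenitors are similarly faint, more larvae would just repeat a false zero. The siblings would prove only that I can see normal amounts of Pax7.

Mouse fetuses lacking Six1/2/4/5 have this problem, probably through lower PAX7 per cell. Citrate and Triton work for their littermates, but the mutant cells need acetone. In fish that is only a suspicion, and acetone can damage epitopes, so I'd test it. On adjacent mutant sections where myosin confirms that muscle remains, I'd compare citrate alone, acetone alone and both, with no-primary controls. The acetone step is 10 minutes at −20°C, then 10 minutes drying in air before the block. If specific nuclei appear, I'll restain both genotypes that way. Otherwise I'll write "none detected under these conditions" and try an independent marker.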